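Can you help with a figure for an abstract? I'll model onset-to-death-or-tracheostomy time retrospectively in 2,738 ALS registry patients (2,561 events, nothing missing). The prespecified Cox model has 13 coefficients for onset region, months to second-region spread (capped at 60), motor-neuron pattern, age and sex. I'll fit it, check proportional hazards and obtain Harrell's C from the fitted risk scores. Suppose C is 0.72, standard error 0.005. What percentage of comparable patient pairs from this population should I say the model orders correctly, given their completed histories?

Harrell's C asks how often, among pairs whose order of events we know, the patient with the higher risk score has the earlier event. Reading it as population performance relies on the model not having learned much noise, and on censoring not selecting a peculiar set of pairs. Let's see whether this registry qualifies.

We are scoring the patients used for fitting, so some optimism is built in. That becomes serious with few events, many coefficients or a search through candidate models. Here we have 2,561 events for 13 prespecified coefficients, or about 197 events each. Noise contributes roughly 13 to the model's likelihood-ratio chi-square, whereas a C of 0.72 in this many patients implies a total on the rough order of a thousand. We'd expect optimism in C of roughly 0.001 to 0.003, smaller than the standard error. Bootstrap correction would barely move the figure.

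Censoring is similarly mild. Only 177 patients, about 6.5%, lack an event, so the great majority of pairs can be compared.

The usual prognostic model also assumes that its predictors are known when the clock starts. Time to second-region spread isn't known at onset, and a patient who spreads at 40 months must have survived that long. Some concordance therefore comes from that built-in link. This would matter for a claim about prediction at onset or diagnosis, but we are explicitly ranking completed histories, so it doesn't change the requested number.

We can report about 72%, with a 95% confidence interval of approximately 71% to 73%. Suitable wording would be: "Using completed clinical histories, the model correctly ordered time to death or tracheostomy in approximately 72% of comparable patient pairs (apparent Harrell's C 0.72, 95% CI 0.71 to 0.73)."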